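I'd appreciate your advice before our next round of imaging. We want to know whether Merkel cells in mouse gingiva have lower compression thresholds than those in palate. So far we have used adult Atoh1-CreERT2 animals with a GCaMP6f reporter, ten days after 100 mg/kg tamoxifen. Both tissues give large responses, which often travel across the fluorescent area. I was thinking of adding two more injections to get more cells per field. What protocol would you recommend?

Hold off on the injections, because your responders may not be Merkel cells. In adult oral tissue, this driver can put most of its label in other epithelial cells. They respond to compression even when Merkel cells are absent, and their signals can be large and travel as waves. More tamoxifen is unlikely to make the label more selective.

1. Settle cell identity first. Costain whole mounts of both regions for GFP and keratin 8 (K8). The share of GFP-positive cells that contain K8 is your specificity, and it decides whether you can attribute responses. The share of K8-positive cells that contain GFP is only coverage. Measure areas if boundaries are indistinct. The warning about your driver rests on sparse evidence, so keep it if its specificity proves high.

2. Otherwise, move to VGLUT3-Cre with GCaMP6f and repeat the stain. Expect well over nine in ten labeled cells to be K8-positive in palate and in gingival clusters. Most scattered gingival cells are not, and including them would distort your comparison. Some sensory neurons will also be labeled.

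3. Loosen the epithelium with room-temperature dispase, allowing 2–3 hours for gingiva and 1–1.5 hours for palate. Peel it, choosing the flat palate behind the rugae, and mount it basal side to the coverslip on an inverted microscope. Cover both tissues equally with about a millimeter of 1.5–2% low-melting agarose.

4. Apply increasing one-second compressions with a flat probe, resting 45–90 seconds between them. Most thresholds should fall within 100–500 µm.

5. Align the images, discard out-of-focus frames, and remove background. Calculate (F − F0)/F0, where F0 is baseline, in single 9–12 µm cell bodies. Omit ragged patches and cells that fail to recover.

6. Confirm viability with 75 mM KCl. Almost all Merkel cells should respond, though roughly four in five may ignore compression.

Present your current data as responses of labeled epithelial cells unless individual responders prove K8-positive. To learn whether the waves require Merkel cells, compress Fura-2-loaded tissue from epithelial Atoh1 knockouts.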